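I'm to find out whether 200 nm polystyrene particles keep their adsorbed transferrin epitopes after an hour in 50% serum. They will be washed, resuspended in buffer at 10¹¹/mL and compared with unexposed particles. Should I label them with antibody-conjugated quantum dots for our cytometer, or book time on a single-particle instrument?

Such small particles scatter feebly, but at this concentration each event sums many of them, so detection should be fine.

I'll be inferring an amount from binding, in samples that have kept different company. Anything lying over a site makes it read as missing. Some antibody fragments miss assembled HIV envelope protein, probably because adjacent subunits cover their site. Likewise, labelling particles in 50% serum gives only about 5–20% of the buffer signal, probably because loose proteins screen them, and I could mistake that for loss.

But that requires serum to be present during labelling. Mine will have been washed away along with the loose proteins, so a full signal will show retention, and only a deficit would need a gel to tell lost transferrin from transferrin covered by firmly adsorbed proteins.

I'll use our cytometer, titrate the probe for an hour at 37 °C, hold particle concentration and settings constant, and compare the two plateaus.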